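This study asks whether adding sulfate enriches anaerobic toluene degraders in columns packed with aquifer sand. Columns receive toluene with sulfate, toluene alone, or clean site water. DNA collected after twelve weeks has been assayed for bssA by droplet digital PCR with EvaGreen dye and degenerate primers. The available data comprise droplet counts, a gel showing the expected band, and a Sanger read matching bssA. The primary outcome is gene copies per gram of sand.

The usual analysis would accept positive droplets as bssA on the strength of the gel and Sanger read. However, EvaGreen, like SYBR, detects any double-stranded product, and both checks can miss a diverse mixture of similarly sized, unrelated amplicons. We will therefore regard the counts as potentially inflated.

We will deep-sequence products from high-count, low-count and clean-water columns, using adapters on all primers in their original proportions. Merged, filtered reads will be clustered at 97% identity and searched against a general nucleotide database. Target assignment will initially require 70% identity and coverage against known bssA, supported by annotations and a reference tree with a related outgroup.

Each sample's apparent count will be multiplied by f = target reads / total quality-filtered reads, first excluding and then including unresolved reads as target. Because library preparation shifts proportions, this serves only as a sensitivity analysis.

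We will claim enrichment only if differences between treatments, and from clean-water columns, survive adjustment. If differences from background vanish or f is low, we will redesign primers from confirmed column sequences and repeat the measurement.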